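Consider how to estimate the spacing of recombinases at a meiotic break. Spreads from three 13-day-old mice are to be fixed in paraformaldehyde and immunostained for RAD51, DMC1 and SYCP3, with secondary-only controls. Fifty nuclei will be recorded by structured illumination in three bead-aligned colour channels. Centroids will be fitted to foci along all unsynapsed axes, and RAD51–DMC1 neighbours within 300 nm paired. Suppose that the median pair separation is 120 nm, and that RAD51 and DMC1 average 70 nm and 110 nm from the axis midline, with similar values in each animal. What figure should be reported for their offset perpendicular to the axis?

I start with proteins on resected DNA, which are spread, fixed, decorated with antibodies and reduced to centroids. Spreading can flatten or stretch the arrangement, so my number will describe the preparation. Antibodies displace individual fluorophores by roughly 10–20 nm, but in varied directions, which should largely average out within a focus.

Next the light passes through three colour channels, and I wonder whether misregistration could make one protein seem closer to the axis. Bead alignment should leave errors of roughly 10–20 nm or less. Moreover, axes run in every direction and foci lie on both sides, so a fixed shift moves some foci inward and others outward. Producing a 40 nm difference in mean distance would take a shift many tens of nanometres in size, which is implausible after alignment.

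Finally, the centroids become distances, and some information is dropped. The 120 nm median separation includes displacement along the axis, so it cannot serve as the perpendicular offset. Distances from the midline retain the perpendicular component but lose which side each focus occupies. Pairs straddling the axis would be farther apart than subtraction suggests, and unpaired foci could shift the averages. Neither undermines the comparison of how far out the two proteins lie, although a figure specifically for pairs should use only paired foci and their signed positions.

I would report about 40 nm, from 110 minus 70, with DMC1 lying farther from the axis midline than RAD51 on average in these spreads. The 120 nm should be given separately as the median total separation within pairs.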